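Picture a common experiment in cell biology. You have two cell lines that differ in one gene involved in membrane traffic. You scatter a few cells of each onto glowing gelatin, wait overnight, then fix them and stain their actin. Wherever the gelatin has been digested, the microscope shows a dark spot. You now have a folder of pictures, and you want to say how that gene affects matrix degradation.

Most of you would draw around each cell and measure the darkness underneath. But enzymes can leave home. Cells release vesicles carrying proteases, and your gene might alter digestion out in the open far more than digestion below the cell. Could you just total the whole picture? Then the smaller change would water down the larger one.

So keep two tallies, using the filled actin silhouette as your border. Inside, ask what percentage of cells degrade and how many spots each degrading cell has. Outside, divide the spots by the area that no cell covers. Compare that with gelatin incubated without cells, and hold density and time constant over at least three experiments. Crowded cultures will not work.

Now, someone should object that the cells might have made those holes and walked away. Good. Film them, and do it on the same gelatin, because a speed difference on fibronectin can vanish here. If the line with more remote spots moves no faster, longer journeys are a poor explanation. To establish secretion, you must still find the released protease and show that depleting it reduces those spots.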